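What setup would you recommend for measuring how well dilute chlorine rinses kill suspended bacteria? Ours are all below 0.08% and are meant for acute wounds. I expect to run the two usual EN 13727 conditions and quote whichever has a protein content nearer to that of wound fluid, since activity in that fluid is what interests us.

Similar protein doesn't guarantee similar killing. Against equally diluted acute exudate, the protein-rich dirty load underrates hypochlorite labelled <0.08%, while the clean load overrates dilute chlorine rinses by several log10.

Instead, suspend the bacteria in broth containing 20 g/L peptone. Hold one volume with one of 3 g/L albumin for two minutes, then add eight of rinse, leaving 2 g/L peptone and 0.3 g/L albumin. Neutralize and count at 1, 5 and 15 minutes.

The approximate match is known for two rinses against Staphylococcus aureus and Pseudomonas aeruginosa. Adopt this as your main condition.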